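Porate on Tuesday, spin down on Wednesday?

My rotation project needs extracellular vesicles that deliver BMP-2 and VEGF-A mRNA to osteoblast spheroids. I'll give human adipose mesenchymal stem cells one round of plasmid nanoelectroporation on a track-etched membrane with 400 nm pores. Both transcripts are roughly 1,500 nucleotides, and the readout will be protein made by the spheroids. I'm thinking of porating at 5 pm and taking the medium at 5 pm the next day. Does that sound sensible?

Take the medium at 9 am on Wednesday, so that you collect from 0 to 16 h after poration.

In your system, the mRNA in vesicles peaks at about 8 h, which is 1 am for you, and falls rapidly afterward. Particle release peaks around 5 am. By 9 am you have caught both, and waiting until evening adds poorly loaded vesicles that reduce your average copies per particle. Sixteen hours isn't a proven optimum, but it gives vesicles that make recipient cells produce protein.

The culture will give you no hint that it's time to stop. Cellular mRNA remains high for more than a day, and poration causes a surge of particles even with no plasmid present, so neither tells you what the vesicles contain.

Straight after pulsing, put the cells at 37 °C in α-MEM with 2% exosome-depleted FBS, and leave that same medium on overnight. At harvest, clear it at 2000×g for 30 min, then run tangential flow filtration and size exclusion at 4 °C. Reserve the centrifuge for 9 am.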